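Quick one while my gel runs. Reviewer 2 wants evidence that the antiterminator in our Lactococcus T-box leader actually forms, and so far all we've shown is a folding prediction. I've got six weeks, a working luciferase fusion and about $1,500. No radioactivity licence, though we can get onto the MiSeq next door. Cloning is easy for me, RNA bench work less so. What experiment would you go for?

I'd make disruptive and compensatory mutations in your luciferase fusion. Losing induction and then rescuing it is good evidence that the helix forms in cells, and it only needs cloning.

The catch is that the antiterminator's 3′ side also belongs to the terminator. Choose two or three base pairs away from the tRNA-binding bulge and build these:

- Change the 5′ side alone, which should leave expression low and uninducible.
- Change the 3′ side, plus its terminator partners to preserve that hairpin. This should also stay low.
- Combine both, which should restore induction. Even partial rescue counts.

Keep the changes that small, because altering more pairs can make even a fully paired terminator leak. Test the native and altered terminators without the upstream leader, removing the antiterminator's 5′ side too. If one leaks more than the native, change fewer or different pairs.

Check both predicted folds for each design, and make two independent sets in case base identity matters. Assay alongside wild type in defined medium, with and without limitation of the cognate amino acid, using at least three independent cultures. Include a terminator deletion, since starvation itself can change light output. Allow about four weeks and $600 to $900.

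DMS-MaPseq on the MiSeq is better if the reviewer explicitly demands physical probing, or if neither set rescues. Get an RNA colleague's help and probe a leader ending before the terminator's 3′ arm, with and without uncharged cognate tRNA, because full-length RNA will mostly show the terminator.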